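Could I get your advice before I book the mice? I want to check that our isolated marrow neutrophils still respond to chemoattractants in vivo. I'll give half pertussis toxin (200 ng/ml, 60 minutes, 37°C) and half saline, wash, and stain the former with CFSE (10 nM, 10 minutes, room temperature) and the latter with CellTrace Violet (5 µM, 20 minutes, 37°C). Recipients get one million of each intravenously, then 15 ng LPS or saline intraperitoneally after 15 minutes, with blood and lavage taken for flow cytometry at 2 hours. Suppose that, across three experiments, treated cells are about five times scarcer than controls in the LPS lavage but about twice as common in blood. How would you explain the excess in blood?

Pertussis toxin disables Gi-coupled chemoattractant receptors, which neutrophils need for efficient arrest and exit from vessels. Treated cells should therefore remain in circulation while controls leave.

One concern is that dye and treatment are confounded, with the controls receiving much more dye and a warmer, longer incubation. To explain the blood result, violet labelling would have to remove about half the controls. That is unlikely with a standard CellTrace Violet protocol, and damaged controls should also be scarce in the lavage, where they actually dominate. CFSE at 10 nM is unlikely to impair migration, and dim labelling would undercount treated cells in blood too. Relative to blood, treated cells are about tenfold depleted in the lavage, far beyond a plausible dye effect.

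A second concern is attributing the whole excess to failed peritoneal entry. A mild LPS challenge probably recruits only a small fraction of the injected cells. That alone may not halve circulating controls, but transferred marrow neutrophils also leave for other tissues, notably by returning to marrow through Gi-coupled CXCR4.

The likeliest explanation is therefore that treated cells accumulate in relative terms because they cannot leave the blood efficiently, whether for the peritoneum, marrow or elsewhere. Their abundance also argues against cell death explaining the lavage deficit. A similar blood excess in saline recipients would indicate mainly blocked baseline homing, while a larger excess after LPS would indicate an inflammatory contribution. The result supports intact chemoattractant responses in the untreated cells, and the mice can be booked as planned.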